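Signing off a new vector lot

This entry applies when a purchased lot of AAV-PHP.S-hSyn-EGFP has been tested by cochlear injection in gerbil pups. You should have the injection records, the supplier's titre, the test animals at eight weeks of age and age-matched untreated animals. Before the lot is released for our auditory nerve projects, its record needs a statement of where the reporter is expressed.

1. Plan to score inner hair cells (IHCs) alongside neurons. Despite hSyn, most IHCs may be labelled after neonatal delivery.
2. Fix both ears (3.7% formaldehyde, one hour) and soften the bone for cutting (0.12 M EDTA, seven days).
3. **Make 220 µm vibratome slices perpendicular to the modiolus.** These preserve IHC rows beside their neurons. Thin mid-modiolar sections contain too few IHCs to establish specificity.
4. Block one slice per turn, then stain for GFP, parvalbumin and calretinin to identify reporter, neurons and IHCs respectively. Check position too, because some neurons contain calretinin.
5. Allow 72 hours for primaries and 48 for secondaries, as thick tissue stains slowly. Clear, then image 30 µm stacks at 40×.
6. Record neurons per volume and IHCs per 100 µm. For consistency, score IHCs positive above the non-neural background mean plus two standard deviations.
7. Enter positive/total, total/untreated and positive/untreated density ratios, so that cell loss stays visible.

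Repeat this whenever capsid or titre changes, because our expectations rest on limited evidence.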